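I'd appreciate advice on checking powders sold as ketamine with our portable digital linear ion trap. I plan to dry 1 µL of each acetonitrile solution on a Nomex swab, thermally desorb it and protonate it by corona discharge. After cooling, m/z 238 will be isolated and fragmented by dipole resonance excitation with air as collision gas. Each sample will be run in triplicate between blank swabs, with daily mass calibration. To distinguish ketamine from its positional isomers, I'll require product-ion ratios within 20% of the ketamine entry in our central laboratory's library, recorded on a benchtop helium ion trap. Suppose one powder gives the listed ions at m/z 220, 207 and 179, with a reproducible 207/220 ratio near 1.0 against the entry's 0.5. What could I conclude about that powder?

In an ion trap, resonance excitation drives the precursor into the background gas, and the product-ion ratios depend on how much internal energy it gains and how quickly. Nitrogen and oxygen are much heavier than helium and transfer considerably more energy per collision. Pressure, excitation amplitude, duration and trapping conditions also differ between your instrument and the benchtop one. The fragment masses usually carry over between instruments, but their relative intensities often do not.

That matters here because m/z 220 (loss of water) and 207 (loss of methylamine) arise by competing routes, and both can fragment further, with 207 losing CO to give 179. Genuine ketamine could plausibly give a ratio of 0.5 in helium and 1.0 in your trap. Triplicates, blanks and mass calibration establish repeatability, cleanliness and correct masses, but none corrects this systematic difference.

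You can conclude that the powder contains a compound consistent with ketamine or a closely related isomer. Failing the 20% criterion neither excludes ketamine nor shows that an isomer is present.

Run authentic ketamine on the portable trap with the same swabs and settings, at a similar signal level, and build your reference ratios from that. Run the positional isomers too, to see whether their ratios actually fall outside ketamine's range. If they overlap, or the powder still differs from your own standard, send it for GC-MS or LC-MS with retention times matched to standards.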